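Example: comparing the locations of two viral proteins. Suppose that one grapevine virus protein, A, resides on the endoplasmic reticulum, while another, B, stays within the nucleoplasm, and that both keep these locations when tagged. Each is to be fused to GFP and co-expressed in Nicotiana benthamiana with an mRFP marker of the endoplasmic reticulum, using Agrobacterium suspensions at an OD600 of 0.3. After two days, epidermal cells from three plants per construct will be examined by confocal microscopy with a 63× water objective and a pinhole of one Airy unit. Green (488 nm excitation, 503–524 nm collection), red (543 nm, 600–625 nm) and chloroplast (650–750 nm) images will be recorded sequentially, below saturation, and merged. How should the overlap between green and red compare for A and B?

A confocal microscope records a thin optical section, roughly a micrometer deep with this objective and pinhole, so green and red coincide where both labels occupy the same small volume. False overlap could arise if one label's light entered the other's channel, but these settings leave little room for that. The 543 nm line barely excites GFP, so GFP contributes almost nothing while red is recorded. Although 488 nm light can weakly excite mRFP, it emits essentially nothing at 503–524 nm. Chlorophyll emits mainly beyond both windows and is mapped in its own channel. With sequential, unsaturated images, bleed-through is too small to affect the comparison.

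**A should overlap strongly with the red marker, and B should show little or no overlap.** For A, green and red will trace the same polygonal network of tubules and sheets in the cell cortex, along with a ring around the nucleus, because the nuclear envelope is continuous with the endoplasmic reticulum. These structures will look yellow in the merge where the intensities are balanced.

For B, green will fill the nucleoplasm while the cortical network remains red. A section through the nucleus will show a green interior enclosed by a red ring, with at most a thin yellow fringe where the two neighboring signals blur together at the resolution limit.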